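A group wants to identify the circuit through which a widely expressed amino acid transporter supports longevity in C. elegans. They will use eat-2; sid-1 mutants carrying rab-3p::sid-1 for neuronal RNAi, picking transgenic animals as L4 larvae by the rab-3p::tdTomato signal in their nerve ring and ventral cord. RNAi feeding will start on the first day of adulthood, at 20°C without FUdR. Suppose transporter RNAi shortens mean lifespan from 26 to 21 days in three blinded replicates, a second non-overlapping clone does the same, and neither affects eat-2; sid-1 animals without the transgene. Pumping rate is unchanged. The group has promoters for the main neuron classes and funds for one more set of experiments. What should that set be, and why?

The lifespan effect itself looks solid. Three blinded replicates make chance or scoring bias unlikely, and a second non-overlapping clone argues against an off-target gene. Adult treatment avoids developmental defects, while unchanged pumping makes a simple reversal of the eat-2 feeding defect unlikely. Internal hatching could shorten survival without FUdR, but should be apparent during ordinary scoring.

The animals without the transgene show that the effect needs restored SID-1. They do not show where it is needed. This strain responds to RNAi in any cell that makes enough SID-1, and calling it neuronal assumes that the rab-3 promoter is silent everywhere else.

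Red fluorescence in the nerve ring and cord cannot establish that. Transgenes can leak in the intestine, where faint tdTomato is easily lost against autofluorescence. A little SID-1 could be enough there, because the gut meets ingested RNA first and silencing is amplified. An intestinal amino acid transporter is also a very plausible requirement for survival in a food-restricted animal. Gut knockdown would reproduce every observation, including both clones and the dependence on the transgene.

Leak is only a risk here, but a survey of neuron classes would leave it unresolved. Negative results could mean either a distributed circuit or the wrong tissue, and positive ones could reflect leak from the new constructs. More imaging would not exclude amounts too small to see.

I would spend the remaining funds on one tissue rescue experiment in the existing strain. Express a recoded, RNAi-resistant transporter from single-copy insertions, using either an independent pan-neuronal promoter such as rgef-1 or an intestinal one such as ges-1, and compare lifespans with the unrescued strain. Include control RNAi for every line, so that added transporter extending life by itself is not mistaken for rescue. Rescue only from neurons would justify circuit mapping later, whereas rescue from the intestine would undermine the neuronal interpretation. I am confident this is the better use of the money, though unsure which tissue will win.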